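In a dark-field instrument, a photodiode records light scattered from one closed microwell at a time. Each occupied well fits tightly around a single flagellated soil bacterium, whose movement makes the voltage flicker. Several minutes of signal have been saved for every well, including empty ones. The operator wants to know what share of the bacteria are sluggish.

Movement modulates scattering, so the voltage's spread reflects the cell's current activity. Close walls can make a swimmer alternate between lively and quiet periods, whichever detector is watching. A spread calculated over the entire record blends those periods, placing mostly quiet swimmers beside permanently sluggish cells. Even a repeatable low peak can therefore be too large.

To undo the blending, measure over intervals shorter than the periods. Start with a sliding 5-second window and form M(t) = SD(window voltage)/SD(empty-well voltage). Check whether single wells show both levels. Pool the values, weighting wells equally, and if two modes emerge, divide them where two fitted, weighted Gaussians intersect.

Let q be a cell's fraction of windows on the low side. Averaging q gives the share of time spent quiet, whereas counting cells with q near one gives the share that stays sluggish. That count answers the operator's question. Cells near zero are persistently fast, and the rest switch.

A quiet period can outlast a record, so state the duration and repeat on shortened records. If the count keeps declining as duration grows, treat it as an upper bound for these wells and record longer.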